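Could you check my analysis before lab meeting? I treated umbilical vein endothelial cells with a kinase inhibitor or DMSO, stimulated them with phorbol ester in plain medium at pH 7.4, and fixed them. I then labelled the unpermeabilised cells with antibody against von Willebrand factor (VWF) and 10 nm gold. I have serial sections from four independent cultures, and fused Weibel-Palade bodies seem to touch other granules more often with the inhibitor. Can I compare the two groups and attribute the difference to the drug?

Images like these arise when a granule opens to the surface, exposing its VWF to the gold label, and a second granule joins it before its membrane is retrieved.

Such counts mislead when anti-VWF antibody is present while living cells secrete. It traps cargo and, combined with a treatment that slows release, can greatly increase cumulative fusion, probably by stalling clathrin-mediated retrieval. Your cells met the antibody only after fixation, so it could not have affected secretion. The ordinary comparison is right.

Code the images and follow each gold-labelled granule through its sections. For each culture and condition, divide the number whose membranes clearly touch another granule by the total number of fused granules. Subtract the DMSO fraction from the inhibitor fraction within each culture, then report the mean difference and its confidence interval across the four cultures.

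You can attribute a consistent difference to the drug. Describe membrane contact as a proxy for fusion, and leave the mechanism open, since the inhibitor could itself impair release or retrieval.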